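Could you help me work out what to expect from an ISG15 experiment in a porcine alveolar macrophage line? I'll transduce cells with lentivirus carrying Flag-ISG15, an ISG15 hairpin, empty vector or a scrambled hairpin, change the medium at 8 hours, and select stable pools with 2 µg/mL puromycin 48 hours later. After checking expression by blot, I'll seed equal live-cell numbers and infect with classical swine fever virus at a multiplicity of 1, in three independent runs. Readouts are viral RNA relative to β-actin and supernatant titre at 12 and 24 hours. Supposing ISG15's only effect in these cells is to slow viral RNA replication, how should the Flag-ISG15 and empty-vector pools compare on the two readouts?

Several things touch these cells before the virus does. Lentiviral particles, carried-over plasmid and any polybrene can provoke an interferon response or alter virus attachment. However, the medium change and days of selection separate those exposures from infection, and the empty-vector pool receives them too. Puromycin is likewise shared. To imitate ISG15, one of these effects would have to persist and differ between pools, which is unlikely with similar vector doses.

The pools could also differ in growth or survival, which would affect titre per well. But you seed equal live-cell numbers and finish within 24 hours of infection, so even a threefold yield difference would require major cell loss or arrest. Viral RNA is normalised to β-actin, and this virus is normally non-cytopathic in culture. Under your assumption that ISG15 only slows replication, there is no reason for such a gap.

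Finally, the inoculum itself contributes RNA and infectivity, some of which stays on the cells and plastic after washing. That adds a similar floor to both pools and could compress the difference at 12 hours, when progeny release is still getting under way. By 24 hours, new RNA and virus should comfortably exceed it. A multiplicity of 1 initially infects roughly 63% of cells, leaving room for spread, and both pools are unlikely to have reached the same plateau that early.

You should therefore expect the Flag-ISG15 pool to have both less viral RNA relative to β-actin and a lower supernatant titre than the empty-vector pool, because fewer genomes are available to package. The RNA difference may appear first, with the titre difference small at 12 hours and clearer at 24. The two fold changes need not match, and their size depends on how strongly replication is slowed.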